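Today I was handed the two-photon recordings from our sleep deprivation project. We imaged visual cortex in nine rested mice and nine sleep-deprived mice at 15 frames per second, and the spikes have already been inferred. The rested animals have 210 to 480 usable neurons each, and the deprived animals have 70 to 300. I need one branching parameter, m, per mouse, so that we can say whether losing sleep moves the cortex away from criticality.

My instinct is to keep every cell, since multistep regression supposedly tolerates subsampling. But imaging sums a fixed set of neurons into slow frames, which can underestimate m, severely below roughly 100 cells. My deprived mice could look less critical just by having fewer. I will refit random subsets of several sizes and plot m against count. Blind to group, I will pick one count where the curves level off, provisionally 125 or more, and average repeated draws there for each mouse. Mice below it get excluded and reported by group.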